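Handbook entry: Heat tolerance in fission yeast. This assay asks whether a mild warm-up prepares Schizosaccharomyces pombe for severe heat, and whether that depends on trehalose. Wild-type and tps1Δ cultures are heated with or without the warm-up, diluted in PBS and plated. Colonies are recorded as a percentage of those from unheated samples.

1. Hold samples of every strain and treatment in PBS, medium and 1 M sorbitol for 20 minutes, then plate. PBS kills Candida albicans tps1Δ cells, apparently osmotically, so this species needs checking.
2. Divide each count by its medium count. Unheated controls cannot replace this check, because dilution losses cancel only when heated and unheated cells suffer equally.
3. Dilute both strains in sorbitol if recovery is good. Keep PBS only if it is harmless throughout.
4. Repeat affected experiments before calling trehalose unnecessary, since unequal losses can imitate protection.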